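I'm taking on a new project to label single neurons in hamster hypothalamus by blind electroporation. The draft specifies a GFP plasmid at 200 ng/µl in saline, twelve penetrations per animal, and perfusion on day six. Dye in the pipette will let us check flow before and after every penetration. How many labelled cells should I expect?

Clogging on such a long descent would be most people's fear, but the dye checks will expose it.

I'm less comfortable about breaching a membrane while bathing it in an outside-type solution. Ions can follow the cargo inward, perhaps harming the very cell I've selected.

Our saline fits that description. In mouse cortex, expect virtually nothing from it, however good the contacts feel. The ionic explanation is conjecture, and hamsters could differ, but my honest forecast is possibly zero. I might then wrongly decide that the hypothalamus is out of reach.

I'll rewrite the draft around internal solution, containing 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. That gives roughly two cells per twelve penetrations in mice, which I'll borrow provisionally. I'll stop at 8–10% above baseline resistance, evoke spikes from quiet cells, and get our own yield from three pilot hamsters.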